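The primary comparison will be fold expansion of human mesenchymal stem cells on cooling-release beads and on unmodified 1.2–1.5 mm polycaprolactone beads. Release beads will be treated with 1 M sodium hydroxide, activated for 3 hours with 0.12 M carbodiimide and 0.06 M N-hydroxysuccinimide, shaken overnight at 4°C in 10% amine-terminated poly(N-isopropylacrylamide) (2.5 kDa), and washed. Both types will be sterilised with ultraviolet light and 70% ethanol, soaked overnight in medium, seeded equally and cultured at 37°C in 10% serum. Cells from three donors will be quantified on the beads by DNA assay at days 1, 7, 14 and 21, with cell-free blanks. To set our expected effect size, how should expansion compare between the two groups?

We expect similar expansion on both bead types, with a ratio near one. At 37°C, poly(N-isopropylacrylamide) is above its transition temperature of roughly 32°C, so the collapsed chains adsorb serum proteins and support attachment. A thick coating could hinder adhesion, but end-grafted 2.5 kDa chains form a layer only a few nanometres deep, too thin to do so substantially. Washing and soaking remove soluble coupling reagents, and both bead types offer essentially the same growth area. We will divide blank-corrected DNA by each group's day 1 value, which accounts for differences in initial attachment, and compare within donors. Comparable growth will count as success, since the coating's purpose is easier harvesting.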